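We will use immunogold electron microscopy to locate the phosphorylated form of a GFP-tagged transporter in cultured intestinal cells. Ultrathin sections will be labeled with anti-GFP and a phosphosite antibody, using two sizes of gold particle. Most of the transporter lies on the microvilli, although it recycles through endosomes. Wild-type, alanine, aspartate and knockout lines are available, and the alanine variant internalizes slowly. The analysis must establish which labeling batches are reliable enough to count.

Batches will not be judged by phosphosite gold on untreated wild-type microvilli. Anti-GFP counts total transporter, and the slow alanine variant suggests that the phosphorylated form may be a transient internal pool.

We will first blot wild-type, dephosphorylated, alanine and aspartate proteins. If the antibody binds the mimic but barely binds the dephosphorylated and alanine forms, mimic sections will be tried as detection controls. Phosphatases cannot erase that epitope, so mimic microvilli may label while wild-type microvilli stay bare.

Cells will be fixed with and without a recycling block shown to retain this transporter. Alanine cells and knockouts lacking any cross-reacting relatives will receive the same block. We will count both particle sizes separately over microvilli and endosomes, setting thresholds across independent batches.

After validation, a batch passes if mimic labeling follows GFP, blocked wild type gains phosphosite gold on GFP-positive endosomes, and negatives do not. Failed positives or similarly labeled negatives mean rejection. Precedent is limited, so these controls must confirm the approach. The block could also induce phosphorylation, which limits causal conclusions.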